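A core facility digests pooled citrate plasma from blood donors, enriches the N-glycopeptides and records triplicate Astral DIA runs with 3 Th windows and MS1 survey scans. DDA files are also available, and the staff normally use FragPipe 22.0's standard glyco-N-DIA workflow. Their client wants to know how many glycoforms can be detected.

Search the DIA scans directly in Byonic, computing precursors from MS1. A narrow window usually isolates one dominant glycopeptide but leaves its exact mass unknown. MS1 supplies mass and charge, making the scan searchable without a library. This matters because the standard export requires UniMod identifiers, removing perhaps half the identifications regardless of added runs or glycans. DIA-Umpire needs precursor-fragment correlation, which isomers may disrupt, so anticipate a quarter of the depth. MSFragger handling DIA as DDA recovers almost none. These proportions are tentative, so compare routes locally and inspect Y ions.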